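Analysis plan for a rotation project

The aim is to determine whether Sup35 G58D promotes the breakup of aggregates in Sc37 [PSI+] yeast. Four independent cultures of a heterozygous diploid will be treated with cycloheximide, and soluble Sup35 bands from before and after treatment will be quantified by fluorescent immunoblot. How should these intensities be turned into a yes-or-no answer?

We will add wild-type Sc37 cultures and calculate R = soluble after / soluble before for every culture, checking that total Sup35 holds. The primary comparison will be mutant R against wild-type R. Testing for R above 1 could miss the effect, because soluble Sup35 falls in wild-type Sc37 cells and G58D at 1:1 removes that fall. Parallel mutant cultures will also receive guanidine hydrochloride, initially 3 mM, to inhibit Hsp104. If the mutant's R exceeds the wild-type value and guanidine lowers it, we will report indirect evidence of enhanced disassembly, even without a rise.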